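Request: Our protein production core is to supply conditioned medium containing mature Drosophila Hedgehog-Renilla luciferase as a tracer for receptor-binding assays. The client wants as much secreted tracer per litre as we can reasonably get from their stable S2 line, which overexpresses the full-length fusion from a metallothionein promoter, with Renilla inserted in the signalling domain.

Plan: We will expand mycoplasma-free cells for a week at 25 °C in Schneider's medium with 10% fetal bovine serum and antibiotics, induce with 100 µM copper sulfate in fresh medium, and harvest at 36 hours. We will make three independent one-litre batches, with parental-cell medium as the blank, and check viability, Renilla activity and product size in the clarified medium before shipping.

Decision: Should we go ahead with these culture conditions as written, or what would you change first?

Because the line makes full-length Hedgehog, our yield depends on processing as well as expression. The precursor cleaves itself using cholesterol, which stays attached to the signalling domain. S2 cells cannot make sterols, so the serum is effectively their whole supply. Ten percent serum supports growth, but it may leave too little cholesterol in the endoplasmic reticulum to process an overexpressed precursor before it is degraded. Our checks on clarified medium would miss that loss, since whatever emerged could still be active and the right size.

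Serum also supplies lipoproteins that help carry lipid-modified Hedgehog off the cells, so we should keep it in the induction medium. It raises the background with coelenterazine, but our parental-cell blank covers that.

The tempting change is more copper, as 100 µM is modest for this promoter. However, more transcript helps little if processing is limiting. Copper also reacts with thiols, and Hedgehog cleavage depends on cysteines, so a higher dose carries some risk of its own. At the planned dose, serum and amino acids should bind most of it, and we expect little toxicity. Renilla sits in the signalling domain and so would also report any uncleaved precursor leaking from dead cells, but our viability and size checks already address that.

Sterol supply is therefore what we would change first. We are sure that processing requires it, but only moderately confident that more will raise yield in this line. A cyclodextrin carrier can extract membrane lipids as well as deliver them, so the dose matters.

We should keep the serum, copper and harvest time, and add cholesterol, preloaded on cyclodextrin, during expansion and induction. Before committing three litres, we should run one small dose series that includes the unsupplemented medium, then make the batches in whichever condition gives the most active, correctly sized tracer per millilitre.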